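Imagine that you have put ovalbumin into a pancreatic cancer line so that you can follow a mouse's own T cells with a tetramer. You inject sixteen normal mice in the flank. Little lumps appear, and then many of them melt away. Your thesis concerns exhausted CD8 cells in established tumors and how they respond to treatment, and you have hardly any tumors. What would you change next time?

More cells can still be rejected. Instead, give 200 micrograms of depleting anti-CD8 intraperitoneally, just once, at inoculation. Now every mouse may grow a tumor. Have you lost your readout? No, by about three weeks CD8 cells are back, crowding the tumor and displaying exhaustion markers. The evidence is narrow, so pilot your line against an isotype control.

For immunotherapy, also treat undepleted mice and stain both groups for the residency marker CD103. Briefly blocking that first response can prevent cures by radiation plus anti-CTLA4. Whether this happens when treatment starts three weeks after anti-CD8 is untested.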